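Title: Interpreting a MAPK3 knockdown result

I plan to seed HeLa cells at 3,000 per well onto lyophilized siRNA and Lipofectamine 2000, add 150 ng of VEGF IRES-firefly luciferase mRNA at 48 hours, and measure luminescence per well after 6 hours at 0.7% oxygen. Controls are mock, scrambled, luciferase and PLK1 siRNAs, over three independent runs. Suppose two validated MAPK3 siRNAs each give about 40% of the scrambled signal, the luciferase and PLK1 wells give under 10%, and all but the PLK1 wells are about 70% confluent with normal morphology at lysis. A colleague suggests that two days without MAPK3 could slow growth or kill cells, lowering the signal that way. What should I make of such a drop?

Light per well reflects how many cells are present, how much reporter each receives and how much active luciferase each makes from it. Your colleague's mechanism is reasonable, since ERK signalling supports proliferation, but it makes a visible prediction. To give 40% of the signal through cell number alone, the knockdown wells would need about 40% as many cells, or roughly 30% confluence against 70% in the controls. You see about 70% in both, with normal morphology, and the cultures still have room to grow, so the controls haven't simply hit a ceiling. Confluence is crude and could hide perhaps a 10–20% difference, but even that leaves output per cell at only about 45–50% of control. The PLK1 wells show that you can see real cell loss, and HeLa cells retain ERK2 to support growth.

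The other question is which step has fallen within each cell. The luciferase siRNA shows that the signal depends on your transcript, and delivering RNA directly removes cryptic promoters and splicing as explanations. Two validated siRNAs agreeing makes an off-target effect unlikely. However, reduced uptake, faster RNA decay or lower general translation could also dim this reporter. Nothing here points to those, but they limit how specifically you can describe the effect.

I would read the drop as a real reduction, of roughly 60%, in reporter output per cell after MAPK3 knockdown. Slower growth or death doesn't plausibly account for it. It is consistent with MAPK3 supporting VEGF IRES-driven translation under hypoxia. To call it IRES-specific, next show that a normally capped control mRNA, delivered in the same way, is largely spared.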